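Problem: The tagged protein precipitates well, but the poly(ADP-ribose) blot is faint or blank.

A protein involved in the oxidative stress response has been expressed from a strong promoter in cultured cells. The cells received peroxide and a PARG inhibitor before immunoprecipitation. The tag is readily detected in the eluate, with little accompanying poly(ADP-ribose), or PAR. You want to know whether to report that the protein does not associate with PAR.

Possible cause: The overexpressed protein may have suppressed PAR production. Excess CHD6 has this effect, probably by altering antioxidant defenses. Adding more PARG inhibitor will not help when there is hardly any polymer to protect. Do not assume that other proteins behave alike without checking.

Deciding test: Examine total PAR in cells carrying the fusion and cells carrying only the tag. Use 5 µM PARG inhibitor for one hour, both with and without 1 mem peroxide replaced as needed by a fresh dilution, at a final peroxide concentration of 1 mM. If both cultures induce PAR normally, co-immunoprecipitation remains suitable. If neither does, check the treatment and detection. If only the fusion culture fails, provide PAR on beads.

Remedy:

1. Transfect separate HEK293 cultures with the GFP-tagged candidate, unfused GFP and a known binder such as GFP-CHD4. Leave out peroxide.
2. Harvest into cold lysis buffer (50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40, 1 mM DTT) with protease, PARP and PARG inhibitors. Briefly sonicate, then centrifuge.
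3. Charge streptavidin-agarose with 50 µL of either 10 µM biotin-PAR or free biotin in PBS at 4°C for 30 minutes. Where possible, also prepare beads with an established ligand of the candidate.
4. Saturate remaining sites with 80 µM biotin for 15 minutes and wash twice.
5. Tumble 2 mg of extract with 5 µL of packed beads for two hours at 4°C.
6. Wash up to five times with lysis buffer, release proteins in hot SDS sample buffer, and immunoblot all inputs and eluates for GFP.

Interpretation: A candidate recovered with PAR but not biotin associates with the polymer, provided unfused GFP binds neither. An absent band is informative only when the known binder works. Use purified protein to distinguish direct binding from bridging. To establish relevance in cells, check that recruitment to laser-induced damage is lost with a PARP inhibitor and extended with a PARG inhibitor.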